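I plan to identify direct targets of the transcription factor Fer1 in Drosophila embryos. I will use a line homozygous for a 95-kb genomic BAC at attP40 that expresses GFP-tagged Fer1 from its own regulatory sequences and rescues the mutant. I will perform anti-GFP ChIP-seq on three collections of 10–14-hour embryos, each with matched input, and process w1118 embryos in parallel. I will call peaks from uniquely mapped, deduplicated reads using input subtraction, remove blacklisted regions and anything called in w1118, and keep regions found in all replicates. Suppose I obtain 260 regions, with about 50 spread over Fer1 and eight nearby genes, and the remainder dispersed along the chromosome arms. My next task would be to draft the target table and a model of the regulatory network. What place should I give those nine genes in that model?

About 50 of my 260 regions would sit in one neighborhood, with the rest scattered along the arms. Fer1 could plausibly regulate itself, and neighboring genes can share enhancers. But a 95-kb BAC has room for several genes besides Fer1, so these nine may simply be the stretch of DNA I added. Nearly a fifth of my peaks would then come from less than a thousandth of the genome.

With the endogenous locus present, my embryos carry four copies of that stretch. The reference contains it once, so reads from attP40 will map uniquely to the native locus. They are independent molecules and will survive deduplication. A standard blacklist knows nothing of my transgene, w1118 lacks it, and all three collections share it. None of those filters would catch the problem.

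Matched input does contain the extra copies, which would help fully if I were taking a ratio. Subtraction leaves a difference that scales with dosage. If an open promoter gives 15 background reads in the ChIP against 10 in input, doubling the DNA gives 30 against 20. Enrichment is unchanged, but the excess has doubled and may now pass a threshold it misses in w1118. Weak real binding would get the same advantage. I also cannot tell whether a read came from the native locus or from the copy in different chromatin at attP40.

Rescue argues that the tagged protein works, but says nothing about these peaks. Antibody cross-reaction is reasonably covered by w1118 wherever copy number is equal, so the roughly 210 dispersed regions remain reasonable candidates.

I think it likely that the cluster largely reflects the construct, though I have yet to compare it with the BAC endpoints, and some sites may be real. Drawing it as an autoregulatory hub would put my least secure evidence at the center of the model.

I will build the network from the dispersed regions and give the nine genes no edges for now, including the loop from Fer1 to itself. In the table, those within the BAC coordinates will be listed separately as unresolved because of transgene dosage. I would admit one only if its peak held up at normal copy number, for example with Fer1 tagged at its own locus.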